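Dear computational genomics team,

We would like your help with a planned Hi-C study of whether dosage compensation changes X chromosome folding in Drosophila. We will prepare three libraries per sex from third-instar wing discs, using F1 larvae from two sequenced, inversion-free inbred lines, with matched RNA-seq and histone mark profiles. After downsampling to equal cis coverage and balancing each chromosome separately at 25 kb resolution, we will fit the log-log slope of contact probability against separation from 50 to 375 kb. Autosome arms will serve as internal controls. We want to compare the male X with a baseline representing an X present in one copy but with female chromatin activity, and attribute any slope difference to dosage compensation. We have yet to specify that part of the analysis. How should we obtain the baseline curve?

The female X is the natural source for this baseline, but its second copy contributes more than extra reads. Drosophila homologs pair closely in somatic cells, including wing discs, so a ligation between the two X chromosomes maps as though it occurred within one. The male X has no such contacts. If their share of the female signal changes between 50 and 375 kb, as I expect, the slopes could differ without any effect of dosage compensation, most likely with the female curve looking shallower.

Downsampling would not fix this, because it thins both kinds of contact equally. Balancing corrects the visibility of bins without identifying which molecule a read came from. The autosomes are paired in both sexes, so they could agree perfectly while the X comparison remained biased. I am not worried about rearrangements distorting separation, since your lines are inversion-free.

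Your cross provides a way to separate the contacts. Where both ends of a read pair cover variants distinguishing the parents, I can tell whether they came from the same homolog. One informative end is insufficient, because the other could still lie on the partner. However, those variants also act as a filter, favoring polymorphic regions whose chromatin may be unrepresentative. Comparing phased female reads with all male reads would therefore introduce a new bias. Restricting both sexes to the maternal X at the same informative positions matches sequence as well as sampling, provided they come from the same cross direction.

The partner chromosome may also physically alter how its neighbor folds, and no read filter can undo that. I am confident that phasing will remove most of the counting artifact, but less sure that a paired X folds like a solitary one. Could that physical effect change the slope by itself? A fibre held against a partner along its length is constrained, and releasing it may let it bend and contact itself differently over the separations you are fitting. Phased female reads would still describe the constrained fibre, so you would risk crediting dosage compensation with a change caused by being alone.

I would therefore obtain the baseline from a polymer simulation. Label the X with chromatin states from your female profiles, tether two copies together, and tune the model to the female data, using the phased reads to estimate pairing. Then remove the tethers, separate the copies and rerun the dynamics with everything else fixed, so that each chain can refold. Bin the contacts within one chain at 25 kb and fit from 50 to 375 kb as for the male X.

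Because this baseline depends on a model, repeat it across plausible stiffness and pairing values. Only a male shift beyond that range should be provisionally attributed to dosage compensation.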